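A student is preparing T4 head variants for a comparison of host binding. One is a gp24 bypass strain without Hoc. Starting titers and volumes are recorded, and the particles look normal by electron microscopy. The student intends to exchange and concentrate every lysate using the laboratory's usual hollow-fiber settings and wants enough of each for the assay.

Which strain needs different handling, and why?

The variant missing both gp24 and Hoc does. Pumped filtration can inactivate it despite its normal appearance and Hoc's small role in heat tolerance.

How should its buffer be changed?

Use gravity size exclusion in the final buffer and keep the void-volume peak.

What would justify hollow fiber?

Repeated small pilots must show adequate infectious recovery, since the sparse evidence establishes no safe pressure. Include wild type and unpumped controls, and divide total plaque-forming units (titer × volume) afterward by the starting total.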